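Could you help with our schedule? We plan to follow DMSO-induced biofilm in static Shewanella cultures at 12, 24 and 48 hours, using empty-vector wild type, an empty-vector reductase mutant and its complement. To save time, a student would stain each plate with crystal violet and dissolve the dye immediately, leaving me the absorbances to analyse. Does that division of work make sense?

That schedule irreversibly mixes separate deposits before anyone examines them, and mixing weakens any change limited to one. Reaction-time studies probably suffer similarly when a brief slowdown is averaged with later, adapted responses.

Your responsive deposit is on the well bottom, and the air–liquid ring dilutes it. You might date the response too late, or miss it.

DMSO can act mainly on bottom attachment, and an empty plasmid can thicken the ring enough to hide a doubling. Add plasmid-free wild type and mutant, with and without DMSO, at every time point. Have your student dry and photograph the stained wells from the side and below before adding solvent, then plot bottom and ring scores as separate time courses.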